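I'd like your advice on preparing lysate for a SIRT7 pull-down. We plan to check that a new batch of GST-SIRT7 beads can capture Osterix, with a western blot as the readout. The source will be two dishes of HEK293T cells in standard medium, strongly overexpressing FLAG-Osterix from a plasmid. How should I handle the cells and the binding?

Whenever an enzyme serves as bait, I ask whether the cells will have finished its job already, leaving a product that it holds poorly. That is probably why native Osterix is hard to capture from osteoblasts, where deacylation can keep pace with supply.

Your Osterix, however, is overexpressed, and in that form it binds SIRT7 without any treatment of the cells, perhaps because there is too much to deacylate. Since you are only checking beads, an ordinary harvest will do.

Lyse cold in 1% NP-40 buffer with protease inhibitors and clarify. Mix 500 µg with 30 µg of bait overnight at 4°C, include GST-only beads, wash five times and blot for FLAG.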